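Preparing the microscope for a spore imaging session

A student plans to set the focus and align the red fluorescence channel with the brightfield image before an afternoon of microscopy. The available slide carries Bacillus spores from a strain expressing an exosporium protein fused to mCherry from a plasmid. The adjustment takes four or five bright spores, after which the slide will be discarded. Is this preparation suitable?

The preparation is suitable. Plasmid-borne exosporium fusions leave some spores dark even when nearly all retain antibiotic resistance, so an experiment that measures proportions calls for a single chromosomal copy and a direct count of labeled spores. Here, however, only a few bright spores are needed, and their dark neighbors cannot affect focus or alignment. The brighter plasmid signal is actually convenient. The student should choose several well-separated fluorescent spores, focus on them, bring their red and brightfield images into register, and proceed with the session using this slide as the reference.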